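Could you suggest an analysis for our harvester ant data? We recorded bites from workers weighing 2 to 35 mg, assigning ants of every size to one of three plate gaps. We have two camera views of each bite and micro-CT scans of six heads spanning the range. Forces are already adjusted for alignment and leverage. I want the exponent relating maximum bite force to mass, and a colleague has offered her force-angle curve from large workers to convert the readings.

Find out where each size class is strongest before using that curve. The optimum can shift with size, so your small workers may be near their best despite gaping widely. A large-worker curve would then inflate their forces and flatten a slope that might need steepening.

Rotate each scanned mandible to obtain fibre length L, pennation φ and in-lever Li at each angle θ. Then model force as

F(θ) = σ exp[−β(1 − L/Lopt)²] × (V/Lopt) × cos φ × Li/Lo,

where V is muscle volume, Lo is out-lever and Lopt is optimal fibre length. Lacking closer values, try the leaf-cutter constants σ = 1.16 MPa and β = 5.34.

Fit the angle where L equals Lopt separately for each scan by nonlinear least squares, using eight or more ants within about 25% of its mass. Regress these angles on mass, sharing one only if justified. Divide each force by its size-specific predicted fraction of peak, then refit the exponent.

Check that angle no longer predicts residuals and that dropping sparse classes preserves any trend. The shift has been inferred in just one species, assuming full activation and size-independent muscle properties, so let your ants establish its direction.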